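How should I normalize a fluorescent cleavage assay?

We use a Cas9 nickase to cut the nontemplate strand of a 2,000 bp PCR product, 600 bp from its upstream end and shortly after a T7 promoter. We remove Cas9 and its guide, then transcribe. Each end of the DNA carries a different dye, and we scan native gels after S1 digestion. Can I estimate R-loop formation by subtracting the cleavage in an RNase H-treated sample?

Subtracting the RNase H sample is customary, but it assumes that the DNA zips shut when the RNA goes. Your nick lets the displaced strand peel off and base-pair internally. RNase H can then leave naked template for S1 to attack, so your supposed background could exceed your signal.

Report cleavage separately for no enzyme, either enzyme, and both. Do this with and without nicking and transcription. Confirm that Cas9 nicked nearly everything, and use an S1 concentration that hardly affects the nicked, untranscribed product. Put both enzymes in at the same moment, as waiting could allow reannealing.

Your dyes provide a useful test. The upstream color should mark a tight 600 bp band. The downstream color should spread around 2,000 − 600 − h, where h is hybrid length, giving about 1,200–1,300 bp for typical hybrids. Both should be prominent only with nicking, transcription and both enzymes.

Verify hybrids independently through an S9.6 supershift that RNase H eliminates. The gap model rests on qualitative plasmid work, so do not treat percent cleavage in your design as calibrated R-loop frequency.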